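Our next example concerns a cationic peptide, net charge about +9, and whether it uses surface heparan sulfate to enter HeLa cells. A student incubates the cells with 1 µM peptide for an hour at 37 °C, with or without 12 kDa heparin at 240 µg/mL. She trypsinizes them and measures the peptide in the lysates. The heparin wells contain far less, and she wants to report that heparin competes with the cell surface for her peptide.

Can she say that? Recall when this experiment becomes hard to read. If a peptide outnumbers the binding sites on long heparin chains, the chains can gather it into large aggregates, which cells appear to endocytose readily. Uptake at 37 °C may then rise severalfold in the presence of the supposed blocker.

So let us count. Dividing 240 µg/mL by 12 kDa gives 20 µM chains, which means 0.05 peptides per chain. Each chain carries about 55 negative charges, and 55 divided by 9 suggests room for roughly six peptides. A competition control should start at a third of that capacity or less, here two peptides per chain. She is fortyfold below that mark. The peptide excess that drives the boost is simply absent.

Her reading is therefore the right one. She should express uptake as a fraction of the peptide-only wells and report the drop as competition. It is consistent with entry through heparan sulfate, and heparinase treatment would be the usual way to confirm that the cell's own chains are involved.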